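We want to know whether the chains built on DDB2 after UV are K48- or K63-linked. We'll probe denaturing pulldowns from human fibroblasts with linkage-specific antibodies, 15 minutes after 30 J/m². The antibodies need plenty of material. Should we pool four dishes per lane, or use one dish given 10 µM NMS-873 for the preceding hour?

Your second option jams turnover before the chains you want exist. When building blocks come from recycling, an early jam can prevent more new product than it saves. Ubiquitin could be caught on other proteins by the time you irradiate, and you might read a blank lane as an absent linkage.

Inhibiting p97 in advance can strongly reduce induced ubiquitylation, as proteasome inhibition can, even though more DDB2 stays on chromatin. The cause is probably a lack of free ubiquitin.

I'd pool the untreated dishes, and digest with nuclease to recover bound DDB2. As the effect hasn't held in every lab, check it with one dish each of drug and vehicle, plus unirradiated partners. Compare total ubiquitin per recovered DDB2, and if pretreatment lowers it, keep the drug out of all your linkage blots.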